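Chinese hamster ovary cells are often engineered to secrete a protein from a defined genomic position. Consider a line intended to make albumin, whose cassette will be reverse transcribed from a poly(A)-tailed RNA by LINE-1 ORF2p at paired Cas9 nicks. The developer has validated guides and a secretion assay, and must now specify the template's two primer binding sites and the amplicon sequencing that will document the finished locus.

Make each binding site about 30 nt long, and report indel-free reads for each junction separately. The first-strand junction is the vulnerable one, probably because ORF2p seeks out the poly(A) tail and can extend a poorly matched primer there. Secretion will not reveal this. A conventional 13 nt site may give one clean read in two, against over 95% at the other end. Around 30 nt offers roughly 80% with efficiency preserved, while 50 nt can sacrifice efficiency. These expectations rest on limited human-cell evidence, so confirm them in the hamster line.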